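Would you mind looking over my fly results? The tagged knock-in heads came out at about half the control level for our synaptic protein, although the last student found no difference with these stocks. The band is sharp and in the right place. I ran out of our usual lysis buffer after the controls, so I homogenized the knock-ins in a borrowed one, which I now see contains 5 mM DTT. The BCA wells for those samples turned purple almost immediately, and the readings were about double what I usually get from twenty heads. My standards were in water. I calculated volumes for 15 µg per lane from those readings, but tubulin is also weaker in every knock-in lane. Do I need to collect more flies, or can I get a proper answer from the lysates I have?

You can very likely get a proper answer from the lysates you have. DTT reduces the copper in the BCA reagent just as protein does, and your water standards didn't correct for it. Readings twice too high mean you loaded about 7.5 µg per knock-in lane, which explains both the halved band and the weaker tubulin. Dividing your band by tubulin on the existing blot will probably bring the genotypes close together.

Measure both sets again with an assay that tolerates DTT. Bradford is fine if the buffers contain little detergent. Otherwise, use a detergent-compatible Bradford or a reducing-agent-compatible BCA, checking the kit's limits against both recipes. Make standards in the matching buffer for each set. To confirm the cause, put some borrowed buffer alone into BCA reagent and watch it turn purple, but don't just subtract that blank, as the correction is unreliable.

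If you have neither assay, load equal head equivalents, or run equal volumes on a Coomassie gel and adjust by whole-lane intensity. Then repeat the blot at a true 15 µg, with the same final sample buffer and reducing agent throughout. Normalize to Ponceau or another total protein stain, and include a half load of control to show that you could detect a real twofold drop.

The remaining weakness is that each genotype was lysed in a different buffer. Compare the detergents and salt, since these can change how well a synaptic protein extracts, particularly a membrane-bound one. If they are similar and the levels match, you have confirmed the last student's result. If they differ much, a gap persists, or this is for publication, collect three independent batches of twenty heads per genotype and process them together in one buffer.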